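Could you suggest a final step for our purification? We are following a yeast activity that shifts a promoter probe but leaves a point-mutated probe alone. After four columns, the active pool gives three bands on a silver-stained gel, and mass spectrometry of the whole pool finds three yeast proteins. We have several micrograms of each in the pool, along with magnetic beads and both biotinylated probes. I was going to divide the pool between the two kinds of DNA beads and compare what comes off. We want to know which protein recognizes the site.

Go ahead with your side-by-side pull-down. That design gets into trouble in complex fractions, where hundreds of nonspecific binders obscure the factor and a trace of factor in the control gets it struck off the list. There it can pay to preclear each half on one bead type and move its supernatant to fresh beads of the other type. Your pool contains just three proteins, all identified and visible. There is no crowd to hide the answer, and a second binding round would only spend material.

1. Load equal amounts of wild-type and mutant DNA onto equal portions of beads, and wash away free DNA.
2. Put the pool into your gel-shift buffer. Choose the poly(dI-dC) concentration with a small titration, as such pure material may need very little.
3. Reserve some input, divide the rest evenly between the beads, and rotate for roughly an hour at 4 °C.
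4. Save the unbound material and give both sets of beads the same washes.
5. Elute with increasing salt, continuing to 1 M KCl if the activity has not yet come off.
6. Examine the input, unbound material and eluates by gel shift and silver stain. Identify excised bands by mass spectrometry if you have not already matched them to the three names.

Look for the band that leaves solution along with the activity on wild-type beads and returns in the active eluate. Compare amounts between the two sides. A faint copy in the mutant lane is compatible with specific binding. If two or all three bands follow the activity, they may form a complex.

Finally, make the candidates by in vitro translation and assay them individually and in combination. The right protein or mixture should give the native mobility and be competed by wild-type DNA but not by the mutant. An antibody against it should also supershift the band from your pool.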